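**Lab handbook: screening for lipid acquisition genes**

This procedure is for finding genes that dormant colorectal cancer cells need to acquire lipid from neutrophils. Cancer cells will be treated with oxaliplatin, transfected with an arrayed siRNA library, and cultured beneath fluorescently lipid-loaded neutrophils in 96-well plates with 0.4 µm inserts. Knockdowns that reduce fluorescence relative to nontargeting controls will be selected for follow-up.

Validate delivery in control cells before using the library. A knockdown cannot reduce a signal that is already at background.

1. **Pilot unfiltered neutrophil-conditioned medium beside the inserts.** This matters most, because the medium can label dormant colorectal cancer cells when the insert shows no transfer. Support goes no further than qualitative fluorescence in this pairing, so measure whether the signal is large enough for screening.

2. **Save the final donor wash and apply it to recipients.** If it labels them, correct the carryover before continuing. Remember that dye may still leak after a clean wash.

3. **Measure donor viability when collecting medium.** Neutrophils are short-lived, and labeled fragments could turn this into a screen for debris uptake.

4. **Split one batch and filter half.** Use the insert's membrane material at 0.4 µm, and give recipients equal volumes for equal times. This separates the membrane's effect from differences in exposure.

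5. **Test probe-only medium, filtered and unfiltered.** Signal lost here suggests dye aggregates or adsorption. If only donor medium loses signal, the label is on retained material, whether large vesicles, droplets, debris or adsorbed lipid. If neither loses signal, investigate dose and timing.

6. **Try larger-pore inserts.** A carrier too big for the small pores is only a hypothesis, but larger pores are worth testing. Check for migrating neutrophils, which would reintroduce contact.

7. **Confirm with isotope-labeled fatty acid in every case.** Conditioned medium could be the deceptive format, and hits based on free dye would answer the wrong question. Do not substitute growth, since cells may reactivate across an insert without detectable transfer.

8. **Choose the format from the pilot.** If only unfiltered medium gives confirmed transfer, screen with one pooled batch so that wells receive the same dose, and retest hits with the isotope. If no format gives confirmed transfer, postpone the screen.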